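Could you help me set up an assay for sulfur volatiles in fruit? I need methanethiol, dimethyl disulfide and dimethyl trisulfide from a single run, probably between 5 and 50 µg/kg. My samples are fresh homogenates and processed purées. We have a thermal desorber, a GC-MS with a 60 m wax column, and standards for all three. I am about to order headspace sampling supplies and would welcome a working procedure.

Most people would order a high-capacity probe with a carbon-containing coating, expecting it to hold small volatiles. Yet steel-cored probes can miss methanethiol altogether despite that coating, and may exaggerate polysulfides. Oxidation on the metal is a plausible but unconfirmed explanation.

Order thin-film SPME devices and glass-jacketed PDMS stir bars instead, and use one of each per vial. This choice matters most. The film supplies area, while the bar adds capacity.

1. Condition both in nitrogen at 230 °C for one hour, extending to three hours between uses.
2. Weigh 3 g of fruit into a 20 mL vial, add internal standard, and seal with both devices suspended above the sample at a consistent height.
3. Allow 150 minutes at 40 °C, since cooler extraction costs recovery and precision. Skip stirring, which might limit oxidation, although that is untested.
4. Desorb the two together, splitless at 50 mL/min. After 1.5 minutes at 30 °C, ramp at 100 °C/min to 240 °C and hold for five minutes.
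5. Focus on Tenax TA at −10 °C, then release at 240 °C for five minutes, splitless onto your column. These desorption conditions have not been optimized.
6. Build matrix calibrations. Divide the standard deviation of your lowest standard's response by the slope, then multiply by three for the detection limit and ten for the quantitation limit. Expect methanethiol to be 70 to 100 times less responsive than the others.

The evidence is limited, mostly concerns spiked thiol, and is mixed across laboratories, so validate your own film coating and detector. For each fruit, compare extractions of 60 to 180 minutes and stop where response flattens or scatter grows. Test near 10 µg/kg, because generous spikes can disguise failure. Add methanethiol by itself to see whether disulfide and trisulfide rise. Finally, support any result below 5 µg/kg with spikes at that level.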